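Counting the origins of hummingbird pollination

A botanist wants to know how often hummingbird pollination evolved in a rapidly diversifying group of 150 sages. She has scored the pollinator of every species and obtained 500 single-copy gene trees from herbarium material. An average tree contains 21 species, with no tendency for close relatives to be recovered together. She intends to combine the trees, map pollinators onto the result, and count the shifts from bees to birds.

Build the species tree with Asteroid, unweighted ASTER and ASTRAL-III, and count the shifts on all three. A topology that wrongly separates bird-pollinated relatives can invent origins, while one that wrongly unites them can hide origins.

The customary program, hybrid weighted ASTRAL, discounts unreliable quartets and improves on ASTRAL-III when genes randomly lack 20–60% of species. That benefit can become a disadvantage near 80%, even when gene trees are error-prone. The sage genes lack 1 − 21/150, or 86%.

Begin by verifying this fraction gene by gene and inspecting a presence matrix sorted by taxonomy. Both amount and arrangement govern the choice. Loci restricted to clades favor support-weighted ASTRID, at least until nearly half the species are missing. Scattered absences between 60% and 80% warrant comparing weighted ASTRAL with ASTRAL-III.

Next, give the three recommended programs the original gene trees. Computing supports afterward may impose arbitrary resolutions on identical sequences, and ASTRAL-III needs neither supports nor collapsed branches. Use Asteroid's tree as the working estimate, since it is usually the best of the three. Should quality filtering raise absences above 90%, ASTRAL-III can deteriorate considerably, and its search should be enlarged with Asteroid's splits. Any ASTRID cross-check needs imputation switched on and a cautious reading.

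Then identify the conflicting clades. Root the trees consistently, estimate branch lengths if the trait model needs them, and repeat the same ancestral state reconstruction on each. Report the range of counts, stating which origins depend on disputed branches.

Finally, test any choice that changes the answer, because the thresholds have slender support and may move with gene number or software version. Simulate genes on a plausible tree, delete sequences to match the herbarium data, and re-estimate gene trees and supports. Compare the methods, including the weighted ones, by Robinson–Foulds error on the same replicates.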